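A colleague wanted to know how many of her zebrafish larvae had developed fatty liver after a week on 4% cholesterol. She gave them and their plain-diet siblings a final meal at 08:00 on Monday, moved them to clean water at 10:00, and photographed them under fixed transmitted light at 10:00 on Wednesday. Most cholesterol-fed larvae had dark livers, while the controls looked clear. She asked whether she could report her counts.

She can. Counts of dark livers run low when larvae are scored soon after eating, or after just one day without food, because opacity takes about two days of fasting to become consistent. Her larvae went unfed from Monday morning to Wednesday morning, so that source of undercounting is absent. The clear siblings also argue against starvation alone as the explanation. She should divide dark livers by larvae scored for each diet, confirm lipid in a subset with Oil Red O as usual, and report fasting-associated steatosis at 48 hours.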